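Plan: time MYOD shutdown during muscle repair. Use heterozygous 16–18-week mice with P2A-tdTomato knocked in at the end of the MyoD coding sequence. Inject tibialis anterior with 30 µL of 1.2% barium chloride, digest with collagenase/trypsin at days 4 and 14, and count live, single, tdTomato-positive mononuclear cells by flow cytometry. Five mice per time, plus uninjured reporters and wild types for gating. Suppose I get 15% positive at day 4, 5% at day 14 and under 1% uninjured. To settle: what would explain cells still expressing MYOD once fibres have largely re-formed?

The first question is what a red cell actually records. P2A causes MYOD and tdTomato to be made together but released as separate proteins. MYOD is degraded with a half-life of roughly an hour, whereas tdTomato typically persists for days. The reporter therefore follows the onset of expression reasonably well but lags behind shutdown.

That lag would be harmless if the signal fell below the gate well within the ten days between samples. Here it probably will not. Myoblasts accumulate abundant reporter around days 3 to 5, and those returning to quiescence stop diluting it by division. With an illustrative half-life of two to three days, a cell that stopped production on day 7 would retain roughly 10 to 20% of its signal on day 14. That could easily clear a gate set on wild types. The low uninjured value does not exclude this, since those cells have had no recent burst of expression.

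The percentages also depend on the denominator. Inflammatory cells crowd the day 4 digest and later recede, while fused myoblasts leave the mononuclear pool. These changes are large enough that the fall from 15% to 5% cannot be read as a shutdown rate.

The likeliest explanation for much of the day 14 population is therefore leftover tdTomato in cells that have already switched MYOD off, particularly satellite cells returning to quiescence. Some true expression during late remodelling is plausible, but these counts cannot establish it. The direct test is to stain day 14 sections from promptly fixed muscle for MYOD, PAX7 and tdTomato, with day 4 as a positive control, avoiding the MYOD induction that digestion can provoke. Red, PAX7-positive cells lacking nuclear MYOD would confirm carryover. Shutdown should be timed from MYOD staining, with added points around days 7 and 10.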